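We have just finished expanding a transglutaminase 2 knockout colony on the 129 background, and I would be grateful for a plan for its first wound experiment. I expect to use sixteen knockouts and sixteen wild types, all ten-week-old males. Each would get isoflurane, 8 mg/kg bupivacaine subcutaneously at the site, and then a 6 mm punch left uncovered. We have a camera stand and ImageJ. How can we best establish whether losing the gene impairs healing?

Make one change before anything else, and drop the bupivacaine from the genotype comparison. In adult male 129 mice, that dose given before an uncovered punch slows early closure and can mask the delay caused by this very knockout. Wounds remain larger for around five days, then finish closing at the normal time. Treating both groups alike does not ensure a fair test, because the drug can affect them unequally. Overlapping curves would leave your question unanswered.

I would organise the work like this.

1. Keep the isoflurane and give sterile 0.9% saline where the bupivacaine would have gone. Arrange pain relief and monitoring with your veterinarian, using exactly the same regimen for both genotypes.
2. Mix knockouts and wild types within every surgical session. Stay with your age-matched 129 males, as this knockout shows no detectable delay on C57BL/6 even without the drug.
3. Lock the camera stand at one height. Take a picture straight after wounding and every day until closure.
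4. Hide the genotypes before tracing in ImageJ, then divide each wound's area by its own day 0 area.
5. Compute area under that curve for each mouse over days 0–5, and compare the groups. Make the full course a separate analysis. The day of closure will miss an early delay.
6. Check the drug in your own hands, because laboratories do not all get the same result. Randomise a separate set of wild types concurrently to 8 mg/kg bupivacaine or saline, and measure days 0–5. Under your conditions I would expect larger wounds with the drug. Keep the main experiment on saline even if those curves match, since wild types alone cannot rule out masking.

Leaving the drug out can expose an early gap of roughly a fifth of the initial wound area, which daily photographs alone will not recover. Amend the protocol now, wound all thirty-two mice without bupivacaine, and name days 0–5 as your primary comparison.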